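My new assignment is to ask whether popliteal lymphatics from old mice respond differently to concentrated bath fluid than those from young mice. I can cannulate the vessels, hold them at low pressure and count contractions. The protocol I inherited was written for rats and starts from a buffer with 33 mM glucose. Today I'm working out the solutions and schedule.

Ordinarily I'd trade some glucose for sorbitol and vary the sorbitol, but both ingredients could slow pumping. Sorbitol inhibits rat diaphragmatic vessels even at unchanged osmolarity, and dividing by baseline won't remove an effect that grows with dose. In mouse popliteal vessels, glucose around 23 mM can nearly stop contractions at low pressure.

So glucose comes first. I'll compare candidate levels with about 5 mM at both ages, expecting 10 to 15 mM to be acceptable. From one base, I'll add mannitol in mM equal to target minus measured mOsm, then verify by osmometer.

To validate at 37°C, I'll record 5 minutes in non-suppressive glucose-only buffer and 20 with some glucose replaced by mannitol, alongside unswitched vessels. Their agreement sets my time limit, since the rat's roughly 20 minutes may not transfer.

I'll equilibrate without mannitol, take a 5-minute mannitol baseline and apply one challenge, comparing each minute with time-matched controls. Mouse vessels may not slow at all, so I need the young animals' response before interpreting age.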